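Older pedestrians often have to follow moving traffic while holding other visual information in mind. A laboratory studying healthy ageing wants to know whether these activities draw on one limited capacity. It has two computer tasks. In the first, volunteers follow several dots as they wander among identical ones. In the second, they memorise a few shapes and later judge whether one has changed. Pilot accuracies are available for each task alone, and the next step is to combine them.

Dual-task accuracies reflect both the capacity available and how the observer divides it. If the shapes come first and tracking fills the retention interval, memory must outlast the entire tracking task, which the observer may favour. Memory can then absorb the loss while tracking appears independent. Neither calibration nor collecting the tracking answer first prevents this. The essential remedy is a common time course with a single response.

1. Calibrate each volunteer, since spare capacity conceals costs. Vary dot speed and shape number, using about 50 widely spaced and 50 near-threshold trials per task. Aim for 70% correct, which practice should lift to about 75%.
2. **Begin both tasks together.** Display the shapes and ten dots, five of them ringed, for about 1.2 seconds.
3. Remove the rings and replace the shapes with stationary placeholders. Move the dots for several seconds, keeping all objects at least 2.5 degrees apart.
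4. **Present both probes together.** Stop the dots and ring one, a target on half the trials. Restore the shapes, with one changed on half the trials.
5. **Only then ask one randomly selected question.** A first answer could disrupt a second.
6. Run single-task blocks with identical displays, stating which set to ignore. Collect roughly 250 responses per task under each load, single and dual.
7. Fit each volunteer's responses by logistic regression on task, load and their interaction. Each cost is logit(single accuracy) − logit(dual accuracy), where logit(p) = ln[p/(1−p)].

Confirm that baselines stayed below ceiling and that individuals match the group in direction. If only one task suffers, examine timing and priority before claiming independence. Mutual costs indicate competition but do not locate it, because it could occur during encoding. The method rests on small samples using colour memory, so pilot it with shapes and older volunteers.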